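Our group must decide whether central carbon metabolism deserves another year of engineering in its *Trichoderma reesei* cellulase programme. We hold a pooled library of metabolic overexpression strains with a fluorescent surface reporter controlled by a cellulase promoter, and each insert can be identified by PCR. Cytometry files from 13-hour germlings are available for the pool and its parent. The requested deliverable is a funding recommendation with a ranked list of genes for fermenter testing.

The recommendation requires a new measurement during heavy secretion. Metabolic improvements can be invisible in germlings, probably because demand is still low, so relying on the existing files could end a worthwhile project. We will induce mycelium for three days and sort its protoplasts, which keep sufficient reporter signal even with the wall digested.

1. Culture fresh spores of pool and parent identically at 28 °C for 24 hours in 2% glucose minimal medium. Transfer a tenth of the volume to 2% microcrystalline cellulose minimal medium, shaking at 160 rpm for 72 hours.
2. Release protoplasts from the hyphae at 30 °C, using osmotically stabilized buffer with 10 mg/mL lysing enzymes plus 1 mg/mL cellulase. Filter away debris and suspend the cells in roughly 1 M sorbitol.
3. Compare fluorescence at low sorting pressure. If the pool lacks an excess of bright cells, track secretion and repeat later, since 72 hours is not a proven optimum.
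4. Place the brightest cells one per well in minimal medium with 2% glucose and 1 M sorbitol. Sort threefold more than required, because most will not survive.
5. Shake gently for 96 hours at 28 °C, then plate 10 µL on potato dextrose agar to obtain spores.
6. Measure endoglucanase near the fifth day of flask induction in sorted clones, random picks and a marker-matched parent, which avoids false gains from an underproducing auxotroph. Normalize to mycelial protein, because undigested cellulose adds to dry weight.
7. Identify the inserts and rank genes by normalized activity relative to that parent.

We will recommend funding if independent clones sharing an insert reproducibly secrete more. Some bright clones may show no gain, so fluorescence will not set the ranking. A negative recommendation must wait for the later harvest and flask assays.

Experience with this approach is narrow, and its timing rationale remains a hypothesis. The random picks will show whether sorting enriched good producers. If it did not, genes missing from the sorted set will be reported as unresolved.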